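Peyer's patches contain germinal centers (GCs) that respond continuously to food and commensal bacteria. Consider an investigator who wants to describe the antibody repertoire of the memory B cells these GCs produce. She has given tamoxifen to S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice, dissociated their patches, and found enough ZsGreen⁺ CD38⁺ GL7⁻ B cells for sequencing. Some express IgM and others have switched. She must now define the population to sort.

The label alone cannot establish origin, because S1pr2-CreERT2 also marks activated cells that become memory directly. After immunization, these can make up about half of labeled memory, even with late tamoxifen. Isotype selection discards genuine unswitched GC progeny, while antigen bait may enrich the unwanted cells. The populations are better distinguished by how often they have divided.

1. Breed mice carrying S1pr2-CreERT2, Rosa26-LSL-ZsGreen, Vav-tTA and Col1a1-tetO-H2B-mCherry. Avoid tdTomato, whose spectrum overlaps that of mCherry.
2. Inject 2 mg doxycycline intraperitoneally, then supply 1 g/L in drinking water with 5% sucrose for six days. Synthesis of mCherry stops, and every division halves what remains. In immunized animals, begin on day 6.
3. Gavage tamoxifen three days after starting doxycycline, and harvest three to ten days after the gavage.
4. Stain with B220-BV605, CD38-Pacific Blue, GL7-eFluor 660, CD95-PE-Cy7, IgD-BV786 and IgM-PerCP-eFluor 710. Assign viability dye, CD4, CD8, NK1.1 and F4/80 to a near-infrared dump channel.
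5. Select live, dump-negative singlets that are B220⁺ CD38⁺ GL7⁻ ZsGreen⁺.
6. Place the mCherry boundary separately for each mouse, between bright follicular cells and dim CD38⁻ GL7⁺ CD95⁺ GC cells. Dim cells have divided at least four times.
7. Collect dim memory as predominantly GC-derived and bright memory as GC-independent, without isotype or antigen gates.
8. Verify that nearly all GC cells are dim, bright memory is almost entirely unswitched, and dim memory has more mutations and higher CD80 and PD-L2.

These checks matter because findings differ among laboratories. Both subsets occur in Peyer's patches, but their proportions must be measured there, and vigorous extrafollicular proliferation can also produce dim cells. If the breeding is impractical, sort labeled IgM⁻ IgD⁻ memory and describe only the switched repertoire.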